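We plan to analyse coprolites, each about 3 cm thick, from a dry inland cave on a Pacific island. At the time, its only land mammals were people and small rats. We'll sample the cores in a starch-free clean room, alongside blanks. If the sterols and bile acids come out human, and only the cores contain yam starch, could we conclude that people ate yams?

Modern starch is what most readers will query, but your clean room and blanks address that. I would also ask whether one signature can establish ownership, since anything else bearing it gets pooled with the target. Sorting heart-lining cells by general surface markers, for instance, also captures blood-vessel cells. With coprolites, human-looking lipids may conceal a canine producer, turning a dog's dinner into a person's.

For that to happen, there has to be another animal capable of leaving the specimen. Your island had no dogs or pigs, and small rats cannot pass droppings of that size.

So yes, that result would support yam eating, with no need for host DNA. Run the lipids as planned, identify the granules against reference starches, and report them as human food remains.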